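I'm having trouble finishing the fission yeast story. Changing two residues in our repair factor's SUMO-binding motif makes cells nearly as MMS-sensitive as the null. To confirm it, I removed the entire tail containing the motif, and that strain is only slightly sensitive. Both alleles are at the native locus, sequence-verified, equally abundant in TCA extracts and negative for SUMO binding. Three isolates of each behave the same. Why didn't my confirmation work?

Your truncation probably worked, but it tests something different. Both proteins lack SUMO binding, so that loss alone can't explain the severe phenotype. The tail appears to be harmful when present with a mutated motif. The truncation is probably your better estimate of what SUMO binding contributes, though it may also remove other binding or regulatory sites.

One possibility is that the tail is inhibitory and SUMO binding normally relieves this. The point mutant would be stuck off, while the truncation removes the brake. Alternatively, your particular substitutions may make the tail sticky or disrupt another function, trapping the protein or keeping it off chromatin. TCA extracts wouldn't reveal that, because they recover aggregated and mislocalized protein too.

The quickest distinction is to make a different binding-dead substitution and a deletion of just the motif. Confirm loss of binding, then spot them beside wild type, the null and both existing alleles across an MMS range. If both are severe, autoinhibition gains support. Test it by adding an unrelated SUMO-binding motif to the mutant tail, and map the inhibitory segment with nested truncations. If both are mild, the original allele is the oddity, and SUMO binding either contributes only modestly or has a backup. If the protein has another recruitment motif, test for redundancy by mutating it alone and with the motif deletion.

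While those strains grow, check nuclear localization and blot soluble, chromatin and insoluble fractions from wild type and both mutants, with and without MMS. If only the point mutant is depleted from chromatin, that could explain its extra sensitivity. Persistent foci would suggest trapping at damage sites, but a protein without foci may still reach chromatin. For now, report both alleles and hold off on claiming that SUMO binding is required for repair.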